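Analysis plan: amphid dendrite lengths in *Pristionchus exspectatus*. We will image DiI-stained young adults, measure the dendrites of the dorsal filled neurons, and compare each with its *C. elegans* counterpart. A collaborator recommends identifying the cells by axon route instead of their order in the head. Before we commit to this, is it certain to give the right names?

No. It gives better evidence than order, but the map comes from *P. pacificus* and is not established here. In that relative, a trio resembling ASK, ADL and ASI is most likely ADF, ASK and ADL, with ADL the best supported. We will therefore first look for an axon that avoids the commissure and forks dorsally and ventrally. If it belongs to the hindmost of three cells, we will try the *P. pacificus* names, keeping ADF and ASK provisional. Otherwise, we will number the cells and propose counterparts from their traced anatomy.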